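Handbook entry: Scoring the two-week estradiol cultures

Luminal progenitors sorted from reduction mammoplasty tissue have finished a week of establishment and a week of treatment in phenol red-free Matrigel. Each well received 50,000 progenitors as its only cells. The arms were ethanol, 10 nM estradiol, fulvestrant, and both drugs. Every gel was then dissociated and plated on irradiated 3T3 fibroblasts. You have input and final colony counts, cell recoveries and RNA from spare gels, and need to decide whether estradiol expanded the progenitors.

1. Confirm what was in the gels. Fibroblasts present during treatment can nearly double progenitor frequency themselves, hiding estradiol's effect. These progenitors met fibroblasts only at the readout, so the ordinary comparison with vehicle is right.
2. Divide colonies by epithelial cells plated, then divide the estradiol frequency by the vehicle frequency. This gives the hormone's effect.
3. Calculate absolute expansion as (final frequency × cells recovered) / (input frequency × 50,000), because frequency can rise without a gain in number.
4. Read the controls. Vehicle should stay near input, and fulvestrant should remove any estradiol gain. If fulvestrant alone falls below vehicle, check viability and consider residual estrogen in the Matrigel.
5. Confirm signaling with PGR, GREB1, H19 and ESR1 together at 24 hours, and on treatment day seven if available. PGR usually rises, but responses differ between labs, so flat PGR and TFF1 alone do not disqualify a culture.
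6. Report the comparison as it stands. Evidence for expansion is limited and mixed, so check that your result repeats with another donor.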